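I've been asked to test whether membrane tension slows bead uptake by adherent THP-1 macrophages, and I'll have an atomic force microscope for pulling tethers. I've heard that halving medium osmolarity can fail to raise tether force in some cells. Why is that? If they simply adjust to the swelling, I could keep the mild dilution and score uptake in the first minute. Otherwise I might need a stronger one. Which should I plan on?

I can't build the schedule on that explanation, because the cause isn't known. Cells may compensate for moderate swelling, but this has not been demonstrated. A slight or short-lived increase might also escape measurement.

What is known concerns adherent HL-60 cells in chemoattractant. They remain polarized at 140 mOsm without a detectable force increase, while 70 mOsm lifts force and removes polarity. Even there, different labs get different answers. For my macrophages, that is a reason to measure before choosing.

I'll take baseline tethers, then add one volume of water to some 280 mOsm dishes, three volumes to others, and isotonic medium to the rest. I'll revisit the same cells straight away and after five minutes. The early pulls will test my first-minute idea directly.

If half strength raises force, I'll score uptake while force is elevated. If only quarter strength does, I'll look between them for the weakest dilution that works. If both fail, I'll check the assay and try stretching. So I'm booking the force pilot first and letting it set both dose and timing.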